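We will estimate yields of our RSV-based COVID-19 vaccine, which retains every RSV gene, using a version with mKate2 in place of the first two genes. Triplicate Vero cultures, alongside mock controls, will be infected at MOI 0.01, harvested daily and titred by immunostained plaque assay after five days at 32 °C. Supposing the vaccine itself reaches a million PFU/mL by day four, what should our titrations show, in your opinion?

Let's draw the two genomes. RSV begins with NS1 and NS2, so our reporter virus has gained mKate2 but lost both genes, while the vaccine keeps them. Could mKate2 itself slow growth? RSV generally tolerates a small fluorescent gene well, so we would expect a modest cost at most.

The deletion matters more. NS1 and NS2 antagonise interferon, and since Vero cells make no type I interferon, we might expect complete rescue. But these proteins also delay apoptosis and support efficient replication, and RSV lacking both grows less well even in Vero cells. Starting at MOI 0.01, we need several rounds of infection, so a threefold loss per round becomes roughly tenfold to thirtyfold over two or three rounds. Slower spread also means smaller plaques after five days at 32 °C, although immunostaining should reveal most of them.

So if the vaccine reaches a million PFU/mL on day four, we should expect the reporter to fall well short, at roughly 10,000 to 100,000 PFU/mL, with negative mocks. The exact gap needs measuring, but this stand-in will probably underestimate yield. We should titrate the vaccine itself, since our immunostained assay needs no fluorescent tag.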